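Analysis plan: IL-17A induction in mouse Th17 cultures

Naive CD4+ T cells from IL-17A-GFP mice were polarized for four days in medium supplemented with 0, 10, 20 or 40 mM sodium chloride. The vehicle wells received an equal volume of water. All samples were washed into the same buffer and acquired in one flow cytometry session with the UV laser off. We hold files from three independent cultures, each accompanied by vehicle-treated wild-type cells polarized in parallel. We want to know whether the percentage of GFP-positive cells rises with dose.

The usual analysis sets one GFP gate on vehicle controls, and its flaw is that it assumes treatment adds no light of its own. That assumption can fail with a fluorescent compound such as trans-Ned 19, which can appear in the GFP channel even with the UV laser off. Negative cells then cross the gate as the dose rises, and each dose needs a cutoff set on GFP-negative cells given that concentration.

The additive here is sodium chloride, which does not fluoresce. There is no compound signal to correct, so we will use a common gate.

1. We will select live, single CD4+ cells by the same criteria in every file.
2. For each culture, we will place the GFP cutoff at the 99.5th percentile of the vehicle-treated wild-type cells.
3. We will apply that cutoff to reporter cells at all four salt concentrations.
4. We will compare positive percentages across doses within each culture, treating the independent culture as the unit of replication and reporting viability alongside.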